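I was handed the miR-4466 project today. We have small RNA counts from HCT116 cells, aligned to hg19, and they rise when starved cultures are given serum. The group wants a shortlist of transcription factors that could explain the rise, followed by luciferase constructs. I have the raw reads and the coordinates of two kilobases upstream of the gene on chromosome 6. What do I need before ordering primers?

A short read can only be assigned to sequence present in the reference, and hg19 lacks most ribosomal DNA. Since miR-4466 also matches transcribed ribosomal repeats, I could be cloning the wrong promoter. I'll search a telomere-to-telomere assembly with the mature sequence, then realign, keeping multimappers and ribosomal reads. That only gives me candidates, because a transcribed match needn't yield mature RNA. Published evidence conflicts, so I'll delete the chromosome 6 hairpin, confirm by sequencing, and measure mature miR-4466 beside parental cells after serum. If the rise disappears, that promoter deserves the work.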